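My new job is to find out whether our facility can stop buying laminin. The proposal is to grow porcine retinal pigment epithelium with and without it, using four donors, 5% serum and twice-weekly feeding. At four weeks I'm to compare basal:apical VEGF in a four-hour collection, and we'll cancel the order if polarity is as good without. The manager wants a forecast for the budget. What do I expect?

What strikes me is that removing the product also removes a layer between the cells and my lower sample. When one change alters both the thing studied and the route by which I observe it, an apparent improvement might belong wholly to the route.

I expect the uncoated inserts to look at least as good, and quite possibly better. Over so few hours, laminin cultures can yield similar VEGF on both sides while being correctly polarized. I can't say why with confidence, since binding under the cells and slow apical clearance remain guesses. But we could cancel the order whether or not laminin helps.

I'll tell the manager that this ratio can only be supplementary, and that the decision needs a count of where BEST1 lies in the cell membrane. I'll stain 10 µm frozen cross-sections, normalize each face's summed fluorescence to its signal area, and compare basolateral:apical indices across the four donors. Both conditions should exceed one, and laminin has no assured lead. If they tie within donor scatter, I'll base the order on resistance, epithelial morphology and how often the cultures succeed.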